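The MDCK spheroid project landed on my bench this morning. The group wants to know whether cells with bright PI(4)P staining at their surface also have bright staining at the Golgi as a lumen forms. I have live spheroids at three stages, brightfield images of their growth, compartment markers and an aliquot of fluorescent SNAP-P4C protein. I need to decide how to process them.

Convention would send half my spheroids into digitonin and half into saponin, leaving no cell with both measurements. That convention belongs to antibodies. My probe can show surface, Golgi and endosomes together.

I will give them all warm 4% paraformaldehyde with 0.2% glutaraldehyde, quench, then apply 500 nM probe in 0.5% saponin and 5% BSA for 45–60 minutes on ice. After cold washes and post-fixation, I can pair the intensities cell by cell. Support comes mostly from HeLa images, so I will check that GSK-A1 dims the surface and PI4KIIIβ-IN-10 dims the Golgi.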